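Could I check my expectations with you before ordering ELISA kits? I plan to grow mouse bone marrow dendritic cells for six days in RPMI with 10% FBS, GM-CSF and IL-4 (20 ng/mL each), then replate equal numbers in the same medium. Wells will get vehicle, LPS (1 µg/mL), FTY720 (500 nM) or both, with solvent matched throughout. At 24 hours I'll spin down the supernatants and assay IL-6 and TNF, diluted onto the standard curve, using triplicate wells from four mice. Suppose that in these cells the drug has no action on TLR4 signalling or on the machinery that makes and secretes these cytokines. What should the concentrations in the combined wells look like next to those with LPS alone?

They should look about the same, with IL-6 and TNF both far above vehicle and the ratio of combined to LPS alone close to one. FTY720 alone should sit near baseline.

What accumulates over 24 hours depends mainly on how many cells are present and how much each secretes. You are plating equal numbers, giving the same strong stimulus and assuming that the drug leaves signalling and secretion untouched. Could it lower the readings just by killing cells? FTY720 can be toxic, but that generally takes several micromolar or more, and you have 500 nM in 10% serum, which binds much of it. Much of the TNF also comes out in the first few hours. I wouldn't expect cell loss to open a gap. Its familiar effect on lymphocyte trafficking has no bearing on a culture well, and your solvent is matched.

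I'd average the triplicates and compare conditions within each mouse, giving four pairs. Absolute levels will vary between preparations, but the paired differences should be small and scatter around zero.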